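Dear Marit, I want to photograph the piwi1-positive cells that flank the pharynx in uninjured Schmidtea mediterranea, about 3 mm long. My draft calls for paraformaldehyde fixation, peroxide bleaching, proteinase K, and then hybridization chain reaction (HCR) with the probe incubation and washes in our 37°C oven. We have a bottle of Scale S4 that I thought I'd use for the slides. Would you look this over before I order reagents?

Please change three things, starting with that bottle. Scale S4 wipes out HCR signal in small, bleached S. mediterranea, so you would finish with nothing to photograph. Use Fluoromount-G or 80% glycerol. Should you fancy some other medium, try it on a single bright worm before committing the rest.

Second, take the tubes out of the oven once hybridization ends. Two hours with 10 nM probes at 37°C is enough, and the four half-hour washes in HCR wash buffer belong at about 23°C. For piwi1 in such animals, that alone raises the signal around threefold. Its mechanism hasn't been pinned down, but the gain is dependable.

Third, order the ingredients for the depigmentation solution DEEP-Clear S1. Soak the bleached worms in it for half an hour at 37°C, then wash in 5× saline-sodium citrate with 0.1% Triton X-100 before prehybridizing. Cells beside the pharynx lie well inside the body, where S1 makes labeling much stronger and more consistent. Protease contributes nothing on top of it, so cross proteinase K off your draft.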